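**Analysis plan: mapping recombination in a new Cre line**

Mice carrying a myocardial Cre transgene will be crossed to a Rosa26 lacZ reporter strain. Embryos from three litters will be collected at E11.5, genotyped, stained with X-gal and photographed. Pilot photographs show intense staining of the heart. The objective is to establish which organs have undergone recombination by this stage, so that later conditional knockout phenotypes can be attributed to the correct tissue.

**Rationale.** Liver status will be decided from sections. External inspection can miss hepatic X-gal staining despite an apparently clean pattern, probably owing to the organ's blood content and its location immediately beneath the heart. Evidence for this is limited and comes from enhancer reporters, so we will record both external and histological scores to check whether it applies to our line.

**Sampling.** Heart and liver will first be scored separately in intact embryos. At least one Cre-positive reporter embryo per litter will then be sectioned, regardless of how clear it looks. Cre-negative reporter littermates and a nontransgenic embryo will serve as controls. With only one line, no prioritisation by chromatin accessibility is needed.

**Processing.** The histology order will explicitly prohibit xylene, because it can dissolve the reaction product and create false negatives. Fixed embryos held in 70% ethanol will receive 80% ethanol, 95% ethanol and three changes of absolute ethanol, followed by paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Each step will take 20 minutes. Dewaxing and mounting will also be xylene-free.

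**Imaging.** Sections of 5 µm will traverse both organs. They will be imaged in bright field without counterstain to detect product, and with haematoxylin and eosin to identify cells.

**Scoring.** A specimen will be scorable only if the staining photographed before embedding remains visible. Its liver will count as positive when product lies inside cells on at least two sections and exceeds control background. Sinusoidal erythroblasts, recognised as round, dark cells, will be recorded separately from hepatocytes, since recombination in blood cells would alter the interpretation of a knockout.

**Reporting.** We will require agreement among three independent embryos and section more if an unexpected domain appears. Each organ will be reported as positive/scorable embryos, with the examination method. Negative livers viewed only externally will be entered as "not detected in whole mount". If hepatic staining is confirmed, the line will be described as recombining in both heart and liver.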